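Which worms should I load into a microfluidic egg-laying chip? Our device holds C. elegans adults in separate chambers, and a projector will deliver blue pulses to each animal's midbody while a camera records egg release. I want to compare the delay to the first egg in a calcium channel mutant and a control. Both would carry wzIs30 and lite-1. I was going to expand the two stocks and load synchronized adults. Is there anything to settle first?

Change how you breed them, so that every loaded worm is heterozygous for wzIs30. Some homozygotes grow up with abnormal HSNs, whereas heterozygotes have neurons that look normal. The support is what people see at the bench, not a scored comparison, but it is enough to set the default. The defect is developmental, so precise illumination in a chip does nothing to avoid it.

Having the integrant in both stocks helps only if it affects them equally. Whether your mutant is more sensitive is an open question, and if it is, a long delay could reflect malformed neurons while you attribute it to channel signaling.

For each genotype, maintain one line homozygous for wzIs30 and one lacking it. Keep lite-1 homozygous throughout, and the channel mutation homozygous in both mutant lines. Cross transgenic males to nontransgenic hermaphrodites at 20°C. Don't expand the offspring, because selfing produces homozygotes again. Before each chip run, pick fluorescent late L4 daughters from new crosses, feed them retinal for 24 hours, and load those.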